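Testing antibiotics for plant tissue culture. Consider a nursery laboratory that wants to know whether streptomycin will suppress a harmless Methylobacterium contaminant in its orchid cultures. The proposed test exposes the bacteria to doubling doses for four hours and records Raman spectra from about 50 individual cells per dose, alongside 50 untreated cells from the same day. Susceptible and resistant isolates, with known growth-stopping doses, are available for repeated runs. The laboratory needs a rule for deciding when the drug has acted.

A mean spectrum represents a culture well when its cells change together. In a susceptible laboratory E. coli strain given gentamicin for two hours, they do not: spectra shift in opposing directions or stay put, and the mean understates the response. Streptomycin is a related drug, but its pattern in Methylobacterium cannot be assumed from that. A similar split would make a useful dose look feeble.

Begin with the susceptible isolate, near and above its inhibitory dose. Strip out background, normalise over 650–1750 cm⁻¹ and subtract the day's control mean. Display treated and control cells on the first two principal components, one panel per dose and day.

Where cells move to one side and leave a clear mean, start with averaging. Where none move, check the signal and confirm drug activity by plating. Where they move to both sides, try training a radial-kernel support vector machine on full spectra of untreated and inhibited cells, then call new cultures by the majority of their classified cells. Compare this with averaging on reserved days, including resistant isolates, and retain the better rule.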